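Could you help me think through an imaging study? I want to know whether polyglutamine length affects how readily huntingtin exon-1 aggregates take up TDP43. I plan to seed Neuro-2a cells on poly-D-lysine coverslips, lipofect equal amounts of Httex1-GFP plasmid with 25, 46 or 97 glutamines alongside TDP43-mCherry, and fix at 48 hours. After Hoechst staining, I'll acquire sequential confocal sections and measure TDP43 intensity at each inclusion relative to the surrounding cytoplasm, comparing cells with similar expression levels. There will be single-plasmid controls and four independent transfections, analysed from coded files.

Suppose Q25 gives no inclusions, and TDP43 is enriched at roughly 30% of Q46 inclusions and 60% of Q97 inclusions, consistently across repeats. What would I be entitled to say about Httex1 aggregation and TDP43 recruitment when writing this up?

I'll start with the tags, because GFP, at about 27 kDa, outweighs exon 1, at roughly 10 to 20 kDa. It can alter aggregation rates and inclusion structure, but could it create this pattern? Every construct carries it, Q25 stays diffuse, and expanded exon 1 aggregates without any tag. GFP and mCherry also have little affinity for each other. A tag artefact would have to double the frequency of recruitment between identically tagged proteins at similar expression, which seems unlikely to be the main explanation. Cotransfecting free mCherry would check passive trapping, while your single-plasmid controls cover bleed-through.

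Next I wonder whether anything runs out. An inclusion 3 µm across occupies about 14 femtolitres, against roughly 1,000 of cytoplasm, so even fivefold enrichment takes under a tenth of the cytoplasmic TDP43. Depletion of the surroundings should hardly distort your ratio.

Timing matters more to the wording. Q97 nucleates sooner, so as a rough illustration its inclusions might be a day old at fixation, against half a day for Q46. Similar uptake rates over those periods could give something near 60% and 30%. That would still be a real consequence of repeat length, but it prevents a claim about intrinsic affinity or uptake rate.

I would write that, in Neuro-2a cells coexpressing the tagged proteins, Httex1 formed visible inclusions only with expanded polyglutamine, and TDP43 was enriched at about twice the proportion of Q97 as Q46 inclusions at 48 hours. That supports length-dependent recruitment in this model at that time. It doesn't establish direct binding, TDP43 misfolding or the behaviour of endogenous TDP43, and Q25 offers no inclusions in which to assess uptake. To say that Q97 aggregates capture TDP43 faster, you would need live imaging timed from each inclusion's appearance.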